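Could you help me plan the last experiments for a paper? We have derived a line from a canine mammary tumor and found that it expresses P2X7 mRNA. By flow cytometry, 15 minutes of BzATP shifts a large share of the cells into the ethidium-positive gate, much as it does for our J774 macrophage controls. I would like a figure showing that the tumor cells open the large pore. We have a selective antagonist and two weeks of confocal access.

Spend that confocal time finding out whether the cells also admit TO-PRO-3, and when each dye starts entering. Your gate counts any cell that has accumulated enough ethidium. That small dye can get through a more restricted pathway, so a population can resemble J774 at 15 minutes without opening the canonical pore.

**Begin with the controls.** Show that the calcium response to BzATP requires external calcium and falls with your antagonist. Do this in both lines, because antagonist potency varies between species.

**Run the central experiment next.** Plate both lines, assigning separate wells to ethidium bromide (394 Da as the salt) and TO-PRO-3 (671 Da as the salt). Test each with vehicle, agonist, and agonist plus antagonist. Acquire images every few seconds for no less than 20 minutes, maintaining 37°C and pH. Use the 543 nm laser with detection near 605 nm for ethidium, and 633 nm with detection near 661 nm for TO-PRO-3.

**Score attached cells only.** Those that are shedding may stain regardless. Set a threshold for each dye at the vehicle mean plus three standard deviations, then plot percentage positive beside time to first uptake. Record blebbing, and keep sister wells for caspase-3 and viability at roughly 20 hours.

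**Let the larger dye guide the claim.** Uptake of both, inhibited by antagonist, supports your proposed figure. If J774 excludes TO-PRO-3, repair the assay. If only the tumor cells exclude it, extend or strengthen stimulation. Should they remain dark, describe them as ethidium-permeable with no detectable large pore under your conditions.

**Investigate any disagreement.** Search for shortened receptors with splice-junction PCR and a dog-reactive antibody that does not need the C-terminus, and retest differentiated cultures. This explanation has only correlational support from one epithelial line. Your figure will not identify ethidium's route or a precise size limit, since dye charge differs too.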